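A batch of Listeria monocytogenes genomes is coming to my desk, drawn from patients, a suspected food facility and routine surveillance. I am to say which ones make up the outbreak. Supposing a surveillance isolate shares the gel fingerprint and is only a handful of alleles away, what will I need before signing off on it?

I will need its ancestry. An unlinked match can be nearer to members than some are to one another, so cutoffs, core genome UPGMA and minimum spanning trees can all make it look included. That is established within ST5, and I will assume my batch is susceptible.

I'll build a neighbor-joining tree from assembly-based or summary calls, skipping missing loci pairwise, then confirm with a whole-genome MLST or SNP phylogeny. I'll sign it off as a member only when it sits within the confirmed clade and the exposure evidence fits.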